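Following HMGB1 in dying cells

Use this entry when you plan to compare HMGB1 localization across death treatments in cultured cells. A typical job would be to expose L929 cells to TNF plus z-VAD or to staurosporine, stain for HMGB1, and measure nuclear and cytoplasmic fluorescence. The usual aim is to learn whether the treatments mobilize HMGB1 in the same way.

An image of one protein looks the same whether that protein left the nucleus alone or in company. Some nuclear receptors do either, depending on the death setting, which is reason to check HMGB1 under every treatment.

1. Stain resting cells for HMGB1 and its paralog HMGB2. Baselines vary among cell types, and the comparator must start out nuclear.

2. Image both under vehicle and each treatment, with matched cells, staining and times. Otherwise a procedural difference could pass for a stimulus effect.

3. Sample several times before rupture, because burst cells lose soluble proteins. If neither protein moves, confirm that the treatment worked and extend the series.

4. If both move, add an inert nuclear reporter, since HMGB2 cannot tell you why. Reporter escape suggests leakage or transport failure, and retention suggests joint regulation.

5. Assess function separately by depletion and rescue with a cytoplasmic mutant, because a protein released unselectively can still act.

6. Write "selective relative to HMGB2" for just those cells and treatments in which HMGB1 moves and HMGB2 remains nuclear.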